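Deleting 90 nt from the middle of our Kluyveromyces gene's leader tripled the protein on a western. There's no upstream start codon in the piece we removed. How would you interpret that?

My best bet is that you removed something that hinders translation, most likely a hairpin, since yeast ribosomes scan poorly through stable structure, while length alone usually costs little. A western alone can't distinguish that from having more mRNA, though. I'd consider these, in order:

1. The segment forms inhibitory structure. Fold both leaders in RNAfold, then test any convincing stem with disrupting and compensatory mutations.
2. It lowers mRNA abundance, through either decay or transcription. A decay time course separates the two.
3. It binds a repressor, carries C-rich motifs or contains a non-AUG upstream ORF, starting at UUG or GUG, for example. The motifs UCC and ACCAC appear to repress initiation in Saccharomyces, though that may not hold in Kluyveromyces. Three 30 nt deletions would help locate any of these.

Also check the remaining leader for an AUG, because you could have removed its stop codon or changed its distance from the main start.

Start with RT-qPCR on the coding region and a western dilution series from the same three independent cultures or transformants. Unchanged mRNA points to translation, threefold more points to transcription or stability, and an intermediate value suggests both. Better translation can itself stabilize a message. If the mRNA has changed, check copy number and map the start site by 5′ RACE.

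If you make just one more construct, replace the 90 nt with an unstructured, AUG-free spacer of equal length. Exclude UCC and ACCAC, since designing against base pairing can enrich them and mimic a length effect. Expression that stays high implicates the original sequence, while a drop suggests length, spacing or the spacer's own sequence.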